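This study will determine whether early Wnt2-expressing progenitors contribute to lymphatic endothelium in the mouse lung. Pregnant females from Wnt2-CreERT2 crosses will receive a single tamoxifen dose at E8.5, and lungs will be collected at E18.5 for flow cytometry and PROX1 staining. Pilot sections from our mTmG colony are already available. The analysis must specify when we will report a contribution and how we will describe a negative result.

We will interpret negative results only after comparing reporters. Rosa26 reporters can differ over tenfold in recombination, and with this driver, mTmG labels far fewer cells than the dimmer R26R-EYFP, so it can miss real descendants beside brightly labeled neighbors.

Driver heterozygotes will be crossed to EYFP/mTmG mice. Within each of several litters, we will compare labeled cells per live cell between reporters. In anti-GFP-stained sections, we will compare labeled lymphatic cells divided by all labeled cells. If both reporters are negative, we will report "not detected," since either can miss cells.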